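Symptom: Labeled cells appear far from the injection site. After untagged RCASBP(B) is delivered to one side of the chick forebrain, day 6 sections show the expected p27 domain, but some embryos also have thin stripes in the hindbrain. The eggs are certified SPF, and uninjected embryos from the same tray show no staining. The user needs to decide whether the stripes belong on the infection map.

Likely cause: The stripes could be viral spread or endogenous Gag, which is common in SPF embryos and mimics infected clones. Flockmates differ, so a few unstained controls cannot settle the matter.

Remedy: Test adjacent sections with antiserum specific for subgroup B envelope, or with an in situ probe against the subgroup-specific regions of gp85. The endogenous loci are subgroup E and should not react. Verify the reagent on known infected tissue and on uninjected Gag-positive tissue, which should remain negative. Put only envelope-positive stripes on the map.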